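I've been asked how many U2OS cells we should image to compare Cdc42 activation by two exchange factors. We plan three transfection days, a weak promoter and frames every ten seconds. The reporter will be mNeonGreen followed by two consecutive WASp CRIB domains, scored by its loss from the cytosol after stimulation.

Cell numbers depend on response size, and ours relies on a doubled binding domain staying free until called. Repetition can tighten a protein's hold on minor partners as well as its target, leaving it bound before anything happens.

WASp interacts with phosphoinositides, which may explain why back-to-back CRIB domains sit on the plasma membrane of resting HeLa cells, even with a weak promoter. In U2OS I can only suspect this, but it would probably shrink both responses, and I might call two different activators equal.

So a pilot comes before the cell count. I'll image the tandem unstimulated beside free fluorescent protein, along with a single domain, a CRIB–fluorescent protein–CRIB sandwich and dimericTomato–CRIB. In HeLa, the last two partly avoid the rim and relocate better than one domain. I'll drop anything with a strong resting rim, stimulate the rest, and calculate the sample size from the best responder's depletion and scatter.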